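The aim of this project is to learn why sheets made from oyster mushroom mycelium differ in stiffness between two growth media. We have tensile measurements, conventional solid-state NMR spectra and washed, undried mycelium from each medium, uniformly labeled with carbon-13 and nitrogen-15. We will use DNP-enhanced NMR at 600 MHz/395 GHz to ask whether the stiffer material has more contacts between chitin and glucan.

**Rationale.** All samples will be ground in the radical solution. Soaking would be gentler, but it can leave mycelial walls wholly unenhanced regardless of duration, probably because their dense, partly hydrophobic polymers exclude the radical. Acquisition time varies as the inverse square of sensitivity, so forfeiting a gain of about 30 would stretch an hour of averaging to more than a month.

**Preparation.**

1. We will make 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) on the day of use.
2. Each portion of about 5 mg of moist mycelium will receive 50 µL.
3. We will grind the two together thoroughly with a small mortar and pestle for a timed 10–15 minutes. Neither brief kneading nor extended soaking will be accepted instead.
4. About 3 mg of hydrated paste will be packed into a 3.2 mm sapphire rotor and cooled to about 100 K.

**Acceptance testing.**

5. We will calculate ε = I(on)/I(off) from carbon cross-polarization spectra differing only in microwave irradiation. We will use the anomeric peaks at 99–105 ppm, since glycerol can be enhanced without the wall.
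6. We will fit the polarization buildup of those peaks. The working targets are ε near 30 and a time constant of 3–5 seconds.
7. Poor wall enhancement, particularly with slow buildup or strongly enhanced solvent, will trigger regrinding. If the solvent also lacks enhancement, we will check the radical and microwaves.

Correlation experiments comparing the two media will be scheduled only after these tests.

**Limitations.** The grinding time and targets have a narrow evidence base and may need adjusting for oyster mushroom. Fresh cells might chemically reduce the radical, so we will wash thoroughly and grind cold before considering a shorter grind. Because our question concerns native contacts, we will compare conventional spectra before and after grinding and report any changes in shifts, linewidths or relative intensities.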